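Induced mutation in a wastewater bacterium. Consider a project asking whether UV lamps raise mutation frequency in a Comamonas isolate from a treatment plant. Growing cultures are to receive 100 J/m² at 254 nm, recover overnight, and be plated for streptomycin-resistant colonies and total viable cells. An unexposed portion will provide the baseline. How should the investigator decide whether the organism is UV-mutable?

A quick verdict of "nonmutable" would claim more than one dose can show. In growing Pseudomonas fluorescens and P. putida scored on rifampicin, 100 J/m² shrinks or hides responses that are evident at 5 J/m². The same might happen with Comamonas and streptomycin.

Divide at least three independent cultures among 0, 5 and 100 J/m², alongside controls with and without Pol V. Measure immediate survival, and after recovery compare mutants per viable cell with the baseline. Accept a clear rise at either dose, and broaden the series if only the controls respond.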